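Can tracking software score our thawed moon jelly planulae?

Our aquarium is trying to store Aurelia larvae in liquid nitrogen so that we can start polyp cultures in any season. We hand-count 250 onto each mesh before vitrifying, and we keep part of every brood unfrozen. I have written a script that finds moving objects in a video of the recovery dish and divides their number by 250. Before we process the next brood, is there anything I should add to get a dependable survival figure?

Add a size comparison with the unfrozen brood, and tighten what counts as movement. The size comparison matters most. In corals, vitrified larvae can apparently fracture into several well-formed swimming bodies, and even a flawless tracker would log each as a survivor. Support for this is limited even in corals, so treat it as something to test in your jellies.

Keep making the hand count before cooling. Divide the unfrozen larvae into an untreated dish and a dish exposed to cryoprotectant only, and examine both at the same age as the thawed ones.

Take your video a full day after warming, because early movement may not last. Have the script accept only objects that follow a forward path and have the same shape as controls. Rotation in place or ciliary flicker is not enough. Call the accepted number S.

Next, take close-up photographs of around 100 swimmers from each group without favoring the big ones. Use a shallow well holding no more than 1 µl of seawater, keep its surface flat to prevent false magnification, and set the scale with a stage micrometer.

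Have the script fit an ellipse and compute (4/3)πb²c, where b is half the major axis and c is half the minor axis. That formula describes a flattened body. If your planulae are cigar-shaped, use (4/3)πbc² for every group.

Now plot the volume distributions and find their medians. A marked drop in the thawed group suggests fragments, while a matching drop with cryoprotectant alone suggests shrinkage. Do this even when S is well under 250, because mortality can conceal splitting. If swimmers average half the normal volume, the count overstates recovery in whole-larva equivalents about twofold.

Finally, print both 100 × S/250 and the thawed-to-untreated median volume ratio. When volumes have fallen, log the percentage as swimmer yield, which only sets an upper limit on whole-larva survival. Small swimmers may still make polyps, but that needs a separate test.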